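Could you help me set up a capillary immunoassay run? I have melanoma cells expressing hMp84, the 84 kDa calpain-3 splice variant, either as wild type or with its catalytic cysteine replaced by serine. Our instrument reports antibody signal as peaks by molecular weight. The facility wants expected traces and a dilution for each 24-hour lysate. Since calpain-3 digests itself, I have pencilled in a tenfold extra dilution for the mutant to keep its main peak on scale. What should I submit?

Submit the same dilution series for both, and sketch similar traces: a substantial 84 kDa peak of comparable area, a major fragment near 60 kDa, and several other fragments. The mutant's fragment peaks may be somewhat smaller.

Your extra dilution assumes the rapid autolysis of muscle calpain-3. Replacing the cysteine removes only the cutting the enzyme does itself, and hMp84 in melanoma cells is fragmented even with that mutation. Other proteases are probably responsible, although the evidence is limited and qualitative.

Run empty vector alongside, match harvest times, and keep attached and floating cells separate. Within the linear range, divide summed fragment area by fragment plus full-length area. An unchanged fraction in the mutant points to other proteases, a partial drop suggests both routes, and vanished peaks depend on hMp84 activity.

Lyse a parallel well directly in compatible denaturing buffer to exclude breakdown during extraction. Test activity by substrate cleavage, because the traces can look alike even though essentially only the wild type harms the cells.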